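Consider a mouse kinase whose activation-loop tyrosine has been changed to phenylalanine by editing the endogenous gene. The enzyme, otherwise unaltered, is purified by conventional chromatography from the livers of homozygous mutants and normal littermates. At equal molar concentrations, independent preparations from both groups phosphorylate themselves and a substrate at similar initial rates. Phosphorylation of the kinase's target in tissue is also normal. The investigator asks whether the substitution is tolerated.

Accept the ordinary comparison and report the substitution as tolerated under the conditions tested. Give the background-corrected mutant rate divided by the corresponding wild-type rate, with its uncertainty across preparations. Extra constructs are warranted when a verdict rests on a single fusion protein, because an attached partner such as MBP or GST can conceal or magnify a mutant's weakness without disabling wild type. Here the enzyme comes from its own locus with nothing attached, and the tissue measurements agree. Building two tagged versions would add nothing to this conclusion.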